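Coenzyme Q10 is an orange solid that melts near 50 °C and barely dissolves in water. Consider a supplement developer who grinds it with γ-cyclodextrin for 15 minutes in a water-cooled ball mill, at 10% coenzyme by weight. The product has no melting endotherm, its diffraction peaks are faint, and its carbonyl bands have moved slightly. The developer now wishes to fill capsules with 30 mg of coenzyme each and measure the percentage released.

The fill weight must come from an assay of intact coenzyme. Colliding balls generate local heat and shear that a cooling jacket cannot eliminate, and a fragile, low-melting compound may lose a third or more of its content. Degraded material can give all three signs described above.

Extract several fresh portions and analyze them by HPLC, with an unmilled blend as the extraction control. Then apply these relations, allowing for moisture:

Measured loading = intact coenzyme mass / powder mass

Recovery = measured loading / nominal loading

Fill weight = target dose / measured loading

If the loading were 7.5%, each capsule would need 400 mg. The nominal 300 mg fill could never show more than 75% release.

When recovery is low, extend the extraction and assay rinses of the jar and balls. Substantial unexplained loss calls for another process, such as spray-drying or freeze-drying, because larger fills also carry more degradation products. After release testing, confirm that dissolved and residual coenzyme total the assayed dose.

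Evidence for such milling losses is narrow, so only the assay can show whether this formulation is affected.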